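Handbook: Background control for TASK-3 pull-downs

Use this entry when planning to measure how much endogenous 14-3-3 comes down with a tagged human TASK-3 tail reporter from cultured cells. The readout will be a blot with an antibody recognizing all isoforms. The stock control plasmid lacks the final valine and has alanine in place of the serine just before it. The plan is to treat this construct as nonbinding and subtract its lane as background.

1. Use the stock control as planned. A tail missing only the valine would be unsuitable, since it still binds most isoforms at low micromolar concentrations when phosphorylated. This construct also lacks the serine, so it cannot receive that phosphate, and unphosphorylated TASK tails bind no isoform detectably. It needs no phosphopeptide titration or kinase assay.

2. Transfect parent and control in parallel, and lyse them in the same cold buffer with phosphatase inhibitors. This preserves the phosphate on which the parent's binding depends.

3. Capture equal amounts of lysate on equal volumes of beads, and wash them identically, so that nonspecific sticking is comparable.

4. Blot both eluates on one membrane for 14-3-3 and for the tag. Keep the exposures unsaturated and confirm similar reporter recovery, because unequal capture would distort the comparison.

5. Subtract the control lane's 14-3-3 signal from the parent's, and report the remainder as binding that depends on the motif.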